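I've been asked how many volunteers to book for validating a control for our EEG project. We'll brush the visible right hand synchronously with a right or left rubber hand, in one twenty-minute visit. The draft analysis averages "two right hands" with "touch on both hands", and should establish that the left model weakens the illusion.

My calculation needs an effect size, and this one belongs to a blend of two measures. If only one moves, the blend moves less. Cell biologists meet this when stress sends some dividing cells into protective rest: left in the dividing group's average, those survivors shrink the apparent benefit of resting.

My diluting ingredient would be double touch, which, on limited evidence, stays about as strong with a wrong-sided hand even as ownership drops. We could discard a sound control.

So I'll test ownership alone, adding a side-neutral item, and keep touch secondary. For a paired effect near 0.6 standard deviations, about 25 people give 80% power, whereas pooling could halve that power. I'll provisionally book 25 and refine the number with a pilot.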